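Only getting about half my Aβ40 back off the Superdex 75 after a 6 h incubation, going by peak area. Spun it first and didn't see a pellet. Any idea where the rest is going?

Most likely it's aggregated and caught on the column frit or filter, though there are three candidates:

1. Aggregates survived the spin but stuck on the column. Clean with 0.5 M NaOH and try a shorter incubation.
2. There was a pellet, since micrograms of peptide are usually invisible. Rinse the tube bottom with 6 M guanidine to recover it.
3. Peptide adsorbed to plastic or resin. Use low-binding tubes and fewer transfers.

Inject a fresh, unincubated sample first. If that's also low, suspect adsorption or injection losses. Then assay incubated sample before and after spinning, by reverse-phase HPLC after dissolving in guanidine. A drop means pelleting, while a full-strength supernatant implicates the column. Check that your integration includes the void peak, where protofibrils elute.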